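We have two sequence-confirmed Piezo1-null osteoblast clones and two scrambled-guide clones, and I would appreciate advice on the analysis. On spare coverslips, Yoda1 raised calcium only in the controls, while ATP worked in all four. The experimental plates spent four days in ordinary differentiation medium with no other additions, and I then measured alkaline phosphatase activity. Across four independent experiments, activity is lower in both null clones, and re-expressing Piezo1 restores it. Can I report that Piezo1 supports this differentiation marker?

Go ahead with the ordinary genotype comparison, and report it together with the rescue.

Extra work is needed when cells sit in Yoda1 for days and a lost calcium response is taken as proof that later changes depend on the channel. Those changes often do disappear in knockouts, but protein responses can partly persist even when early transcripts are attenuated. Labs have had mixed results, so in that design you would check each endpoint yourself and use validated nulls before calling anything off-target.

Your experimental plates contained only differentiation medium. Yoda1 touched just the spare coverslips, so it cannot have affected the enzyme activity by any route. You also measured that activity directly in the null cells.

1. Subtract the assay blank, and confirm that the readings lie within the linear range.
2. Normalise activity to DNA or total protein, so that a difference in cell number is not mistaken for a difference in differentiation.
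3. Average technical wells to obtain one value per line per experiment.
4. Analyse log activity with genotype as the factor of interest, experiment as a block and clone nested within genotype. Report the null-to-control ratio with its confidence interval.
5. Compare each rescued line with its own null parent, paired by experiment, using the empty-vector version if you have it.
6. Plot each clone separately, with every experiment visible, so that readers can see whether the clones agree.
7. Present the sequencing and the Yoda1 and ATP traces as validation of the lines.

The rescue carries the most weight, because it argues against clonal variation and unintended editing as explanations. If the intervals support the pattern you describe, write that Piezo1 is needed for normal alkaline phosphatase activity at day four under these culture conditions.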